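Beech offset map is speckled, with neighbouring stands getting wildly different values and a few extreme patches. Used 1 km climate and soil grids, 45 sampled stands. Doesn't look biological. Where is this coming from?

The soil layers are my first suspect. They change abruptly between cells, and with 45 stands the model can give them too much weight. Refit with climate only. If the speckle disappears, restore just one or two continuous soil variables, such as pH and water capacity. Soil held constant should cancel from a linear or gradient forest offset, so check that its present and future layers are identical.

If speckle remains, map each predictor's projected change. Misaligned grids or mismatched baselines create false changes, so add interpolated climate anomalies to one baseline.

For the extreme patches, look for NoData codes read as numbers and values outside your sampled range, and mask both. Avoid smoothing the map, since variation that follows elevation may be real.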